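An exercise physiologist would naturally trust a muscle oxygen reading that holds at two spacings between light source and detector. Yet both light paths cross fat, whose oxygenation changes less, so both probably understate the fall during exercise.

Likewise, videos of airway cilia can show respectable beat frequency and moving area in mostly dead tissue. Both numbers come from flickering pixels, possibly caused by drifting debris. In each case, one fault reaches both measurements.

Exercise.

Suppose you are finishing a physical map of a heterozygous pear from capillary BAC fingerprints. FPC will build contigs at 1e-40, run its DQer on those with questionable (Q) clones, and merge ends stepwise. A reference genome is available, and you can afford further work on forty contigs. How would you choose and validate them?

Solution. Assembly and cleanup use the same evidence, so whatever misleads one can mislead the other. Shared bands are our flickering pixels: the DQer merely retries them at stricter cutoffs, and unrelated clones sharing many bands stay joined. The map would look sounder than it is.

In grapevine, such chimeras can arise in the stringent initial build, before any weak end-merge, and mostly survive rebuilding at 1e-60. Laboratories differ, so in pear this is a suspicion to test.

Treat leftover Q clones as a warning. Divide Q clones by total clones for each final contig, and start with those above about 20%, reserving some places for random low-Q contigs and late merges. Sequence BAC ends along each, mask repeats and align them to the reference. Call a chimera when at least two clones anchor to each of two chromosomes, and split it accordingly. Compare confirmation rates in the high-Q and random samples, then adjust your threshold.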